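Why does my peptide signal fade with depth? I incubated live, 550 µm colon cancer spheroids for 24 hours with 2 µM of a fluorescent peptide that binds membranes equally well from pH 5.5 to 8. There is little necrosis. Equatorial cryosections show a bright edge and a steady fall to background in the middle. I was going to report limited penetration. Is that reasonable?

Yes. You would expect something different from an acid-triggered probe such as pHLIP variant 3. Over a day in large, viable spheroids, its retention in acidic regions can outweigh poor delivery, making the core much brighter than the rim. Your peptide binds equally well across the relevant pH range, so acidity gives it no reason to accumulate centrally. Go ahead and subtract background, plot intensity against distance from the surface, and report the depth at which the signal falls by half. Limited penetration is the appropriate reading of that curve.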